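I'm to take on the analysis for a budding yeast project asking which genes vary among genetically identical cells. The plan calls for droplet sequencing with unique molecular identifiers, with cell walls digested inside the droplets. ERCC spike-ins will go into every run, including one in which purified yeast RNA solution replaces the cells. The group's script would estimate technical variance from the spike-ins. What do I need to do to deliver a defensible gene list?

Above all, I must account for each droplet's total before judging anything noisy. Unequal totals create most of the apparent surplus variance in raw droplet control counts.

Then I need to question the script. In some droplet RNA-solution controls, endogenous genes are practically Poisson after that adjustment, with variance matching the mean, but ERCCs are noisier, sometimes greatly so. If our yeast setup is similar, the script would overestimate technical variance and lose real candidates. The picture changes from lab to lab, so I'll start with our purified RNA run.

1. I'll total the yeast counts, without ERCCs, to get N_i for each of the n droplets.
2. For each gene and spike-in, I'll turn the counts k_i into M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1).
3. I'll chart V/M against mean count μ and compare the groups where their counts overlap. Poisson behavior puts them near 1.
4. If both are there, I'll use V = M and keep the spike-ins. If only the spike-ins are raised, I'll use V = M without them. That baseline can run slightly low for genes above about 0.1% of counts.
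5. If the yeast genes are clearly raised, I'll fit V/M = 1 + φμ to them only, letting φ measure the extra noise.
6. If the control fails and I have only cells, I'll regard Poisson as the minimum technical noise.
7. I'll calculate V/M in the cells and rank the genes.

My supervisor will probably ask, "Can you promise this will find the right genes in yeast?" No. Describing a control well doesn't prove that a baseline finds biological variation, and purified RNA can't reveal noise from uneven wall digestion. I'll therefore see which candidates survive a tougher threshold. I'll try 1 + 0.01μ first, or my fitted curve if it is higher, and put forward the genes that clear it comfortably.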